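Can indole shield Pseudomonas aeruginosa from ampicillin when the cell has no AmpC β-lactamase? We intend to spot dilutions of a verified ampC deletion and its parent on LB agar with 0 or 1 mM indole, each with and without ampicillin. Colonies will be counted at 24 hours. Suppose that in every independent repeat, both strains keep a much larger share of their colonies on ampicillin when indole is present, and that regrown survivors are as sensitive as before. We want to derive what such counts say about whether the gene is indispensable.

Begin with how a count arises. A spot receives N viable cells. At indole concentration c, a fraction g(c) of them would form colonies without antibiotic, and ampicillin lets through a fraction s(c) of those.

After correction for dilution, the antibiotic-free count is therefore N × g(c), and the ampicillin count is N × g(c) × s(c). Dividing the second by the first cancels both the inoculum and indole's own effect on plating:

s(c) = count with ampicillin ÷ count without ampicillin.

Protection at concentration c means that s(c) reproducibly exceeds s(0). Define the gain as G(c) = s(c) ÷ s(0). If the ampicillin spot without indole is empty, use its detection limit, which gives a lower bound on G.

Next, state the hypothesis. If a gene is strictly required, its deletion mutant has no gain above 1 at any indole concentration.

A single concentration cannot confirm that statement, because finding no gain at one value of c leaves the others open. This matters in practice. On ampicillin agar, P. aeruginosa mutants lacking ampC, or the efflux genes mexB or oprM, are unprotected at one indole concentration and protected at another. An unprotected mutant therefore needs retesting with both less and more indole, beside its parent and antibiotic-free controls.

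A single concentration can, however, refute the statement. In our supposed counts, the deletion mutant itself has G above 1 in every repeat. Nothing found at another concentration could remove that counterexample, so the ordinary reading holds.

Calculate s(0), s(1 mM) and G for each strain in each repeat, and report the gains with their spread. Word the conclusion as "ampC is not strictly required for indole protection", which leaves room for the enzyme to contribute. Given those counts, write that sentence and pour no further indole concentrations.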